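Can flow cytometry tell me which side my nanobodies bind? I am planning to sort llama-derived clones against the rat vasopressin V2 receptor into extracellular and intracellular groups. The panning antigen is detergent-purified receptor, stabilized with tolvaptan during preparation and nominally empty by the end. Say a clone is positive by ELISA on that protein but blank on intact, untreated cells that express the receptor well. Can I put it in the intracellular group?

A ligand can strengthen nanobody binding, so a blank stain on untreated cells does not identify the face a clone binds. Among synthetic nanobodies to the human angiotensin II type 1 receptor, some extracellular binders need a particular antagonist before they stain at all. Your receptor and library differ, so I wouldn't predict how many you have, if any, but checking takes few wells.

Compare no ligand, tolvaptan, two other V2 antagonists and vasopressin, each on expressing and receptor-negative cells. It must be tolvaptan proper, as even a close analog can fail. The other two drugs cover clones that need something they never saw during panning.

Load the cells for 30 minutes at 4 °C with 10 µM ligand in 50 µL. Bring them to 100 µL with nanobody at 250 nM final for an hour, maintain 5 µM ligand through washing and resuspension, and gate on expression.

Call a clone extracellular if any condition gives specific staining, and titrate it with and without ligand. If all five are blank, mark its side as unknown.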